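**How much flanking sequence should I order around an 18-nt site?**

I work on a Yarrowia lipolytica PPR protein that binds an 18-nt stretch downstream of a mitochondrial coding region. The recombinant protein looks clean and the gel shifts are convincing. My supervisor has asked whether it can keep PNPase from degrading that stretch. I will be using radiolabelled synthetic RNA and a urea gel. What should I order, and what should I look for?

Most people would add a long downstream flank and watch for a trimmed band where PNPase stops. That can produce a false negative. With as little as about 8 nt to grip, the enzyme may chew straight through the site, most likely knocking the protein off.

Order your complete site with 0–2 nt before it and, crucially, just 0–1 nt after it. Leave the 3′ end as a hydroxyl.

Try trace RNA plus roughly 1 µg protein in 15 µL. After 20 minutes on ice, give it 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of phosphate and magnesium.

Look for persistence of the original band, quantified against a lane containing protein but no PNPase. Partial survival counts if it tracks protein dose and is absent with BSA or a comparable nonbinding oligo.

The evidence here is slim, labs get differing results, and some proteins withstand PNPase despite a tail. Check yours with a second, tailed oligo, which you can also digest with Dis3 if you later need the boundary.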